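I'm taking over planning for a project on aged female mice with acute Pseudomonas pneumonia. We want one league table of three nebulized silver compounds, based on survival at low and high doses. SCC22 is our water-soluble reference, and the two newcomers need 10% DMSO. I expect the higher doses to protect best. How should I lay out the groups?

The single table is the difficult part. I could move SCC22 into DMSO to match the others, but that might handicap my reference. In male C57BL/6J mice with this kind of infection, its benefit shrinks with rising dose in 10% DMSO and holds or grows in water. DMSO interacting with dose is the likeliest explanation, even if run-to-run variation contributes, and a DMSO sham wouldn't subtract that away. My animals differ, so I need to check in them.

I'll start with six groups from one cohort and one inoculum: sham, low SCC22 and high SCC22 in water, and the same three in DMSO. Each benefit is treated survival minus survival of its own sham. At each dose, I'll take benefit in DMSO minus benefit in water and put a confidence interval around it. Both intervals must rule out a gap big enough to reorder my table.

Until they do, SCC22 stays in sterile water with its own sham, and I'll rank the newcomers only against each other.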